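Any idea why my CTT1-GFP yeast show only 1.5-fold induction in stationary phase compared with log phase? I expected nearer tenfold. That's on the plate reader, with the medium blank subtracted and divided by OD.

The likeliest explanation is that autofluorescence is compressing your ratio. A medium blank doesn't remove the cells' own fluorescence, which can dwarf CTT1-GFP in log phase. For example, GFP rising from 10 to 100 units on a background of 170 reads as exactly 1.5-fold.

Grow the untagged parent alongside, and subtract its fluorescence per OD at each growth phase, because background changes as cultures age. Wash both strains and read them in PBS to remove fluorescent medium components, especially if you use YPD. If the corrected log signal is near zero, report the absolute increase, since the fold change will be unreliable.

If that doesn't explain it, I'd check these in order:

- Your log cells may still be induced. GFP inherited from an overnight starter takes several divisions to dilute out. Keep cultures below OD 0.5 for eight to ten generations, and read them promptly after harvesting.
- Dense samples may be outside the reader's linear range for fluorescence or OD. Dilute everything to OD 0.2 to 0.5, and use one fixed gain, since automatic gain can erase differences between separate reads.
- The GFP may be present but dim. Once glucose runs out, a subset of cells can acidify and pull down the average, and poorly aerated cultures mature GFP slowly. Grow them in flasks no more than a fifth full, and see whether 30 to 60 minutes of shaking in pH 7.5 buffer raises the signal. If pH is responsible, switch to mScarlet-I, which stays bright in acidified yeast, and recheck induction.
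- You may be sampling too early. CTT1 rises around glucose exhaustion, so compare 24, 48 and 72 hours.

One plate can separate most of these: run twofold dilutions of both strains at both phases, and include log cells given 0.4 M NaCl for 60 to 90 minutes as a positive control. If even salt barely registers, use flow cytometry for better sensitivity and verify the construct. An anti-GFP western will settle whether the protein really rises.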